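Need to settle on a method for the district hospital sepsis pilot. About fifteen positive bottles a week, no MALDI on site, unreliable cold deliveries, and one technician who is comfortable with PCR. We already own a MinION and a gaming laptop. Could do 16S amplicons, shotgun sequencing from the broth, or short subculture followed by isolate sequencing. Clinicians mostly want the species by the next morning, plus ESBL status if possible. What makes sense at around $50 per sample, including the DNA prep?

I'd use shotgun sequencing from the broth with rapid barcoding. It is the only one of the three that comfortably gives species and ESBL genes by morning. 16S misses resistance and yeasts and separates some Enterobacterales poorly. Subculture gives cleaner DNA, but even four to six hours of growth squeezes one technician's day.

My routine would be:

- Gram stain and subculture every bottle, with an early afternoon cutoff for sequencing.
- Take 1 to 1.5 mL of untreated broth straight into a bead-beating kit with inhibitor removal, such as QIAamp BiOstic Bacteremia. Skip host depletion and preliminary washes. The DNA is usually mostly microbial already, so depletion adds work for little gain, and some methods may leave impurities that kill pores.
- Quantify by Qubit and check absorbance. If 260/230 is below 2.2 or 260/280 below 1.8, clean with 1.8x AMPure beads and remeasure. These cutoffs are rules of thumb, but keep persistently dirty extracts out of the pool.
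- Barcode about 200 ng each and run overnight, aiming for 150 to 250 Mb of bacterial sequence per sample. Include a blank and rotate barcodes to expose carryover.
- Remove human reads in software, then use Kraken2 with an 8 GB database, Flye and AMRFinderPlus. Check that the laptop has a supported NVIDIA GPU and ideally 32 GB RAM, and add a UPS.

The budget is the weak point. Assuming $700 per flow cell, five washed runs and three bottles per run, you'd pay about $47 per sample before another $35 to $45 for library reagents and extraction. Two batches a week, with five runs per cell, approaches $40 to $45 in total, but sacrifices most next-morning results. Get local quotes and test how much reuse you really achieve.

If $50 is firm, batch the sequencing and provide the daily answer with Gram stain, rapid bench tests and CTX-M PCR or lateral flow on Gram-negatives, costing those in too. Keep isolate sequencing for failed or mixed bottles.

Flow cells must not freeze, so ship them with a temperature logger and check pores on arrival. Validate on 30 to 50 bottles, checking pore survival and human fraction with your bottle type. Keep disc testing, since finding CTX-M strongly predicts an ESBL but its absence doesn't establish susceptibility.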